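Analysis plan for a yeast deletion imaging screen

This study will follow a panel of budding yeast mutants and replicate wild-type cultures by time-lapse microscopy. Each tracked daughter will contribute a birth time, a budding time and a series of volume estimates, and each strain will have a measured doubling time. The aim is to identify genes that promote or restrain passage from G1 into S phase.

A daughter's budding volume arises from its birth size, its growth rate and its time in G1. That time depends on birth size but scarcely on growth rate, so volume scores make slow growth resemble inhibitor loss and can conceal delays.

Our primary outcome will therefore be the mutant-minus-wild-type difference in median G1 minutes, averaged over ten shared birth-size bins. Interpretation will be restricted to doubling times of 86–124 minutes. Because this independence is empirical, we will verify that wild-type timing at each birth size agrees across carbon sources covering the panel's growth rates.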